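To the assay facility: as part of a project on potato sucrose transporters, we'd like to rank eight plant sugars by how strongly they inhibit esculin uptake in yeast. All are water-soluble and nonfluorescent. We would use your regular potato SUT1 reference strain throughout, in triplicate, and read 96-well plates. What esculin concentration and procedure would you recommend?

Stray fluorescence from test compounds is the common worry, but yours have none. A new project on a stock assay also raises the question of whether the customary dose is strong enough. That goes wrong when the target responds more weakly than the one used to set the dose. Low-affinity SUT4, for instance, can remain at background with 1 mM esculin, probably through low occupancy, and need 8 mM at pH 5 with a sucrose competition check. Labs' results on that are mixed, so it needs checking by anyone using SUT4.

Your cells, however, are the very strain on which our assay runs, so no weaker transporter is involved. Use the usual 1 mM esculin in our regular buffer. Shake for an hour at 30 °C with each sugar at the same concentration, wash twice, and read at 367 nm excitation and 454 nm emission. Divide by OD600, subtract empty vector, and rank against the sugar-free wells.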